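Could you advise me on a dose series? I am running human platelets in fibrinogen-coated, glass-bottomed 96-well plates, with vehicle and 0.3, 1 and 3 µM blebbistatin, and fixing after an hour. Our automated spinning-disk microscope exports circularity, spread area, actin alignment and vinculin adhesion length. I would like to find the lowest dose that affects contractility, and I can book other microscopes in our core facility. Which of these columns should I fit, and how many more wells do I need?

I would not base the fit on any of them. Platelets apparently need little myosin activity to build a normal-looking cytoskeleton. Force drops by about half near 1 µM, whereas outline and alignment respond only above roughly 16 µM. More wells, or sharper measurements of adhesion length, will help little. What loosens at your doses is the packing inside adhesions and bundles, so move to super-resolution.

First, repeat the series on coverslips, keeping 3 µM against vehicle as your benchmark. Stain and image all of a donor's doses together with identical settings, because labelling and acquisition differences can mimic a dose response.

Next, image phalloidin and myosin IIA by STED with pixels near 20 nm. Take profiles at right angles to bundles, subtract background, integrate, and divide by the full width at half maximum. Segment myosin clusters with one threshold and take each cell's median cluster intensity. Both values should drop with inhibition.

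On separate coverslips, record vinculin by STORM with Alexa Fluor 647, correcting blinking identically throughout. Run DBSCAN within adhesions, starting at a 17 nm radius and 15 points minimum. Check those values against localisation precision and background in controls, lock them, and verify that neighbouring values agree. Export clusters per adhesion area, cluster area, localisations per cluster, and localisations divided by cluster area. Look for clusters that grow larger and sparser, remembering that localisations are not molecule counts.

Choose regions blind in about 20 to 50 cells per dose, average within cells, and compare donor summaries with their own vehicle. Keep your existing columns as controls. Ragged outlines, lost alignment or extra actin nodules would suggest stronger inhibition.

The evidence for these shifts is narrow, so pilot their size and donor variability, especially at 0.3 µM. Finally, check force on micropost arrays, since packing reports it only indirectly.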